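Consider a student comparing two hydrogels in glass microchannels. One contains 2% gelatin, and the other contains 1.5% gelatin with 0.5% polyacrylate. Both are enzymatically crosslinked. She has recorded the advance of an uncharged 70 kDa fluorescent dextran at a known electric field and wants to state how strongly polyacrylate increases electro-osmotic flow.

The natural first move is to equate dextran speed with fluid speed. Yet relative to 3 kDa dextran, her tracer may travel half as fast in gelatin and half again as fast in the blend. A small tracer could thus show only a third of the advantage. This reversal is sparsely documented and reports conflict, so check it in your own gels. Measure 3, 10 and 70 kDa tracers in each, subtract field-off from field-on velocity, and divide by the field. Compare the gels size by size, calling any size-dependent result tracer transport.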